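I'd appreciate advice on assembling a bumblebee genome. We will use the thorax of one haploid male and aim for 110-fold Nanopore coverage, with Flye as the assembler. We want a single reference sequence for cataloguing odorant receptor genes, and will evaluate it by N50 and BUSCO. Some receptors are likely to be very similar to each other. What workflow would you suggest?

Assemble once and keep all your reads. Extra rounds become worth considering when a diploid individual's two haplotypes assemble separately and one purge_dups pass leaves many redundant allelic contigs. In deeply sequenced small tunicate genomes, discarding the reads of those contigs and reassembling clears them and tends to improve contiguity early on.

Your male is haploid. He has one chromosome set, so there is no second haplotype to produce such contigs. Similar sequences in his assembly are probably real copies, and removing their reads could delete the very receptors you want to catalogue.

Here is the workflow I would use.

1. Basecall the run and check read lengths, quality and total yield. Apply your normal quality control, without excluding reads for resembling another part of the genome.
2. Run Flye on the whole read set, choosing the Nanopore mode that suits your basecalling accuracy.
3. Polish the consensus as appropriate for your sequencing chemistry, since small insertion and deletion errors can make intact receptors look like pseudogenes.
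4. Screen the contigs for microbial contamination and identify the mitochondrial sequence. Leave out haplotig purging.
5. Record total length, contig count and N50, and run BUSCO with the Hymenoptera set. Treat duplicated BUSCO genes as probable real duplications to inspect.
6. Map the reads back to the assembly. Confirm that reads span the joins within receptor clusters and that depth there resembles the rest of the genome. A stretch at about double the usual depth suggests that two copies have been collapsed, so examine it before settling the count.
7. Annotate the receptors using homology to other bees, along with transcript evidence if you have it, and review tandem arrays by hand.

Count similar receptors at distinct, read-supported positions as separate genes, and use this one assembly as your reference.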